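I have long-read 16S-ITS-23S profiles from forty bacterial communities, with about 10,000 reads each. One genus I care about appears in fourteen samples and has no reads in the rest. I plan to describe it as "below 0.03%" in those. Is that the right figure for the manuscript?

Leave the figure out. Your 3/N calculation should be 3/(N × r), and r, the relative recovery, can approach zero. This workflow can miss a genus forming a tenth of one community while detecting it in others, so your fourteen positives offer no protection.

Laboratories report mixed results, so check your negative DNA with different primers, using short-read 16S or targeted plus total bacterial qPCR, with positive controls and blanks. If it stays negative, quote that assay's validated limit. Until then, write: "Not detected; this does not establish absence or low abundance."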